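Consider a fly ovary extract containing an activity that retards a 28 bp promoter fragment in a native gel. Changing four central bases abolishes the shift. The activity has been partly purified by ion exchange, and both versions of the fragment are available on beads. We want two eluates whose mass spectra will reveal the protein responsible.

Let wild-type beads capture a fraction w of the factor, and mutant beads a smaller fraction m. Either captures a fraction b of a contaminant.

Parallel pull-downs recover b of the contaminant and leak m of the factor into the control.

Now transfer each supernatant onto fresh beads of the opposite type, and elute those. Contaminant recovery becomes b(1 − b) on both sides, suppressing the stickiest proteins most. Factor recovery becomes w(1 − m) on wild-type beads and m(1 − w) in the control.

Thus signal survives while leakage nearly vanishes, provided w is high and m low. Check both by gel-shifting the first supernatants.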